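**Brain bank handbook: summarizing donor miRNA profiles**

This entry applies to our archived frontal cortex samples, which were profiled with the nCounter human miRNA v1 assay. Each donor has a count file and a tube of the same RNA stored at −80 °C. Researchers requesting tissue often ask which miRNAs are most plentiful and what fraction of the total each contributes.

1. Run qPCR for expected brain miRNAs, however low their counts. Limited evidence from induced neurons shows that v1 can miss abundant miR-124.
2. Include at least two anchors, miRNAs measured well on both platforms, to link Cq values to counts.
3. For each donor, estimate missed species as normalized anchor counts × 2^(anchor Cq − target Cq). Average across anchors, since each has its own bias.
4. Substitute the estimates and recalculate every fraction, because an omission inflates all the others.
5. Label substitutions as qPCR-derived and approximate, because they are uncalibrated.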